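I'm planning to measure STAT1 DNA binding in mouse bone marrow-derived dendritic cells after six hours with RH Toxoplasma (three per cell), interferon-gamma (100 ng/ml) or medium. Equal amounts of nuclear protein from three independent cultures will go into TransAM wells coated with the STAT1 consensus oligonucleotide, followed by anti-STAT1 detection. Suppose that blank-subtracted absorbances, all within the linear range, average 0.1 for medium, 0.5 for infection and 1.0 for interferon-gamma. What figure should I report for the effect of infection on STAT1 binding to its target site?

The infection-to-medium ratio is 0.5/0.1, or five, and interferon-gamma gives ten. Both are valid comparisons given blank subtraction and a linear response.

Parasite protein could contribute to the nuclear extracts and dilute the host protein loaded. At six hours, with three parasites per cell and little replication, this should be modest and would slightly understate the increase. Nonspecific signal in the small medium reading would likewise tend to understate it, and competition with free consensus oligonucleotide would show how much is specific.

The other consideration is what binding means here. The wells measure extracted STAT1 binding to naked DNA. Toxoplasma can interfere with STAT1-dependent transcription even when STAT1 is nuclear and able to bind DNA, so the signal cannot establish promoter occupancy or gene activation. That limits the wording without changing the measurement.

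The figure to report is an approximately fivefold increase over medium in nuclear STAT1 binding activity toward the consensus oligonucleotide in vitro, with the spread across the three cultures. This is half the interferon-gamma signal, or about 44% of its increase above baseline. A claim about binding at endogenous promoters would require chromatin immunoprecipitation.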